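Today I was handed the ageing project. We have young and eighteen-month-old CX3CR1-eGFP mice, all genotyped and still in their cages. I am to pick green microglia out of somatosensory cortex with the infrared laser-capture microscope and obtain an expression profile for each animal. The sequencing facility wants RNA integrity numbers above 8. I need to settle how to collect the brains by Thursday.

I need both visible cells and intact RNA. Direct freezing usually leaves eGFP faint, while paraformaldehyde costs RNA yield and quality. Sucrose without fixative should keep these bright cells recognizable through ethanol and xylene and still meet the facility's threshold.

I will perfuse 20 ml of phosphate-buffered saline (PBS), then 20 ml of 20% sucrose in PBS, soak each brain overnight in cold 30% sucrose in PBS, and freeze in isopentane at −40 °C. Only one laboratory has demonstrated this, so I will first check fluorescence and RNA integrity on a dried slide.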